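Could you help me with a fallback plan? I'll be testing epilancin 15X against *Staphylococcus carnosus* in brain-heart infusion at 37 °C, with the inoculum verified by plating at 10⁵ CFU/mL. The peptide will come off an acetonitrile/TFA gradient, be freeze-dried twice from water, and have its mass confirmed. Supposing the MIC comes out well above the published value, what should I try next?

A heavy inoculum is the customary suspect, but your plate counts will cover that.

Notice, though, that you rely on evaporation to remove a processing chemical. Drying takes away the free portion of a volatile acid, while the portion held as a salt follows the product into the assay.

Your peptide will therefore still carry trifluoroacetate, and a correct mass spectrum won't tell you otherwise. The amount is too small to trouble the bacteria, yet epilancin 15X is known to test markedly weaker in this form. Nobody has established why. You could end up discarding a perfectly good batch.

The thing to try is replacing the trifluoroacetate with chloride, and I'd do it before the first assay. Take up the powder in 2 mM HCl at roughly 3 mL per mg, snap-freeze, and lyophilize overnight. Do this three times or more, and only afterwards dissolve it in sterile water. Measure the concentration afresh, since the salt mass changes and some peptide gets lost. At 18 hours, look for an MIC near 0.16 µM, give or take one twofold dilution.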